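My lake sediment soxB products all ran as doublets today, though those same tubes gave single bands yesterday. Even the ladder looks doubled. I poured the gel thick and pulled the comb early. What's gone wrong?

It's almost certainly the gel. A doubled ladder can't come from your PCR, so your soxB products should be fine.

- Pulling the comb early is the likeliest cause. Soft wells slump or tear, so the DNA enters from two slightly different positions.
- The thickness may have added to it. Bands can tilt through a deep gel and look double from above. You can check by cutting out a lane and viewing it on its side.

Pour a fresh gel about 4 to 5 mm thick on a level surface, using 1.5% agarose, fully dissolved. Let it set for 30 to 40 minutes, cover it with buffer, and lift the comb straight up. Load about 5 µl from the same tubes and run at around 5 V per centimetre between the electrodes. Use the same fresh buffer for gel and tank, with just a few millimetres over the top.

If the ladder still doubles, try another comb and tank, and check whether the bands look single by eye through the shield, which would point to the imager. There's no need to repeat the PCR.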